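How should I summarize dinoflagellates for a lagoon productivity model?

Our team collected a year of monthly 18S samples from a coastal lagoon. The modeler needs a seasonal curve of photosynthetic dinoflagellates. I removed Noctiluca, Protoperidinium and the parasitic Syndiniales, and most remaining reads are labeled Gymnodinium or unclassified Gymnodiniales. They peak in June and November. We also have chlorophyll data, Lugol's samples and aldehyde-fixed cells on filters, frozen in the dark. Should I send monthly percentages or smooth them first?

I would send a curve of cells with chloroplasts instead. Roughly half of dinoflagellate species are heterotrophic, and labels as broad as yours cover both lifestyles. You removed the heterotrophs recognizable by name, but others can remain among their photosynthetic relatives. Your model could end up treating grazers as producers.

Here is how to get the curve from what you stored.

1. Settle a known volume of each Lugol's sample, and count and measure dinoflagellates by shape and size class. Iodine interferes with chlorophyll fluorescence, so use the filters to decide which have plastids.
2. Stain the filters with DAPI and examine them by epifluorescence. Condensed chromosomes help identify many dinoflagellates. For doubtful cells, use fluorescent in situ hybridization with a group probe whose specificity you have checked.
3. Make sure known phototrophs still glow red after the same handling. Then score each dinoflagellate for chloroplasts. This step matters most. Keep cells with fluorescence only in food vacuoles out of the phototroph count, and record uncertain cases separately, since some species borrow plastids.
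4. For each class, multiply its concentration by that date's plastid-bearing fraction and by the mean volume of those cells. Add the classes to obtain photosynthetic biovolume. Repeat for cells without chloroplasts.
5. Give the modeler the photosynthetic series, with heterotrophs and reads in separate columns.
6. Compare June and November with chlorophyll, remembering that other algae contribute to it.

Score every month, because the balance of grazers and phototrophs changes. Dinoflagellates also differ enormously in 18S copy number, so cell fractions cannot simply be used to adjust reads.

I can't tell from the names whether either peak is misleading, and the counts are how you find out. If the stored cells prove unusable, describe your series as relative read abundance of dinoflagellates with mixed nutrition.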